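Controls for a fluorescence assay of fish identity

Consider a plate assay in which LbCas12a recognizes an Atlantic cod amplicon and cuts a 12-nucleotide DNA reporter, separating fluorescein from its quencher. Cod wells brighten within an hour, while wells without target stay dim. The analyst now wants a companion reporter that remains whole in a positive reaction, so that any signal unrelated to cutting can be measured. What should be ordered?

Order locked nucleic acid (LNA) at all twelve positions. The customary choices, 2′-O-methyl and phosphorothioate, are still cut by activated LbCas12a even when used throughout. Their fluorescence rises, so real activity would be counted as background. Partial LNA substitution only slows cleavage or steers it to particular sites.

The evidence is limited and laboratories report mixed results, so validate your control. Combine 50 nM enzyme, 50 nM guide and 20 nM target at 37 °C. Follow 200 nM candidate and DNA reporters in separate wells, with and without target, for longer than the assay. Then calculate:

Cleaved fraction = (F − F0)/(Fmax − F0)

F is the signal with target, F0 is the same reporter without target, and Fmax is equimolar, fully digested DNA reporter with matching labels. The candidate should remain within noise of zero while DNA rises strongly.

Finally, repeat with 500 nM reporter, stopping timed aliquots at 65 °C for 10 minutes. A 20 percent polyacrylamide, 8 M urea gel should show a persistent full-length band and no shorter products.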